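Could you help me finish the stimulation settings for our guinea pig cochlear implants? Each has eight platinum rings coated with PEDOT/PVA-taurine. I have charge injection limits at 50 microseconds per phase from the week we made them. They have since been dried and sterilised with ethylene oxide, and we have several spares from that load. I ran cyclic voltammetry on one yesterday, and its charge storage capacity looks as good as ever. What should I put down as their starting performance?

Pulse-test the sterilised spares and use those values. Drying plus ethylene oxide probably lowered the injection limit, even though storage capacity looks healthy. The evidence is sparse, so measure your own loss.

Rehydrate the aerated spares fully in buffered saline. Using charge-balanced biphasic pulses at 50 microseconds per phase, raise the current until the final cathodic voltage, less the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by the ring's geometric area. Record this as your baseline, then verify polarisation again inside the cochlea.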